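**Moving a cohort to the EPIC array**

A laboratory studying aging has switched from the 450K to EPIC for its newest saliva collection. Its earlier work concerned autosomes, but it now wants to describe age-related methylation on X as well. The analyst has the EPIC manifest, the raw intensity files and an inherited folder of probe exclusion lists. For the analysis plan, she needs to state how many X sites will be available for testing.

The tempting estimate multiplies the number of X probes by the overall retention rate. This assumes that exclusion lists treat all chromosomes alike, which they do not. The Chen 2013 polymorphic list for the 450K omits X and Y entirely, even though the accompanying cross-reactive list includes both. Moreover, no 450K list assesses probes introduced on EPIC.

The number must be counted. Match every candidate list to the EPIC manifest, remove duplicate identifiers and total the matches by chromosome. An X total of zero signifies missing coverage. Select a recent EPIC variant annotation that includes X, preferably one examining the extension site and final five probe bases. Audit the cross-reactive list independently. Then calculate:

Available X probes = manifest X probes − unique X probes failing any filter.

On the 450K, a suitable annotation flags about 150–180 X probes at minor allele frequencies above 1%. That figure gives only a sense of scale, as EPIC totals will differ. The plan should state each list's reference version, threshold and actual removals.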